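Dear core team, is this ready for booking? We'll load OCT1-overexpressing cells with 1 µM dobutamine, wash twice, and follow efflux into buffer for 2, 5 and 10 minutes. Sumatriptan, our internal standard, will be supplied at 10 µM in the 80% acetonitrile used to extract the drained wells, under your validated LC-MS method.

Thanks for the details. You list two substrates of one transporter, and extra claimants on a fixed supply can weaken a response. Crowded fungal cells, for instance, barely respond to a bacterial pigment inducer, possibly because each receives too little. On living, loaded cells, that much sumatriptan roughly doubles dobutamine retention within two minutes, although well below its uptake Km, perhaps by competing inside.

For that it needs intact cells and working OCT1. Yours arrives after efflux has ended, in a solvent that destroys both.

Please go ahead as written. Extract at your three times, quantify dobutamine against the standard as usual, and send us the plate map.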